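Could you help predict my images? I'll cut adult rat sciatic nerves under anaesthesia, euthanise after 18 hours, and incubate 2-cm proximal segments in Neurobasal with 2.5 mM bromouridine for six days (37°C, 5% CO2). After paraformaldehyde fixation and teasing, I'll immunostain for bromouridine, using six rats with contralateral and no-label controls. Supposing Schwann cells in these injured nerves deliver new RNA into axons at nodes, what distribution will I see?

Delivery at nodes would initially give axonal bromouridine signal that peaks at each node and fades into the internodes. Seeing that requires intact fibres and a short labelling period, and six days in culture gives you neither.

Although these segments come from the proximal stump, excising them separates their axons from the cell bodies. They will undergo Wallerian degeneration, with axons fragmenting within roughly one to three days. By day six, myelin will be breaking into ovoids, nodes will be largely dismantled, and Schwann cells will be dedifferentiating and clearing debris. The excised contralateral nerves will degenerate too. Any RNA transferred early will have spread, decayed or been lost with the axon.

To test your idea, label for about six hours, and co-stain for neurofilament and Caspr to confirm continuous axons and locate nodes.

As planned, expect strong label in Schwann cell nuclei and cytoplasm, and in other surviving cells, around ovoids and axonal remnants, with no interpretable nodal gradient even if your hypothesis is correct.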